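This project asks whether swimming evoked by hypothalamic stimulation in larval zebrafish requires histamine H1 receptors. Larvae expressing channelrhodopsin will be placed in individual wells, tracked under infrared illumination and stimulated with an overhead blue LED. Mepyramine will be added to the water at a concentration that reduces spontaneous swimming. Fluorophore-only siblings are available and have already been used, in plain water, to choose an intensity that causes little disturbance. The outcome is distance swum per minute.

The larvae can see the LED, and its intensity was judged acceptable only in unsedated fish. Mepyramine might change their reaction to illumination itself. Any extra swimming would appear exactly when stimulation does, escape detection during dark periods and make a blocked response look resistant. The essential comparison is therefore with siblings given the same drug and light.

1. We will run opsin and fluorophore-only larvae in both vehicle and mepyramine, distributing all four conditions across every plate. Incubation time, irradiance, previous light exposure and the off, on, off sequence will match.

2. We will use pilot variability to size the groups for the group × drug × phase interaction, allowing for clutch and plate effects.

3. For each larva, we will calculate Δ as light-on minus baseline swimming, in millimetres per minute. Percentages would exaggerate changes in nearly motionless fish.

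4. We will examine the siblings first, comparing Δ between mepyramine and vehicle. We will keep these treatments separate because pooling can conceal a response confined to one.

5. For each treatment, we will report S = mean Δ(opsin) − mean Δ(siblings), with a 95% confidence interval. We will estimate attenuation from S(mepyramine) − S(vehicle), with its own interval.

6. We will conclude that evoked swimming survives only if S(mepyramine) is reliably positive. If both groups swim more and the interval is wide, H1 dependence will be reported as unresolved. If the treated siblings yield no usable data, we will state that a nonspecific light response cannot be excluded.

7. Additional treated plates will be recorded with the LED off throughout to check for drift.

The evidence behind this precaution comes from one drug, dose and setup in mice, and arousal by flashes is an untested explanation. We therefore assume no particular artefact size in fish and will measure it in step 4.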